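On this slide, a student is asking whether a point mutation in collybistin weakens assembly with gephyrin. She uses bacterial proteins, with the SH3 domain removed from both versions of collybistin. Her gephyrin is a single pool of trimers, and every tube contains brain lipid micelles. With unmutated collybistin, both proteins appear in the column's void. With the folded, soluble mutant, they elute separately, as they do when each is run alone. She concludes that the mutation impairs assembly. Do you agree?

Gephyrin needs either its higher oligomers or brain lipids to carry SH3-free collybistin through a sizing column. Had she used trimers in buffer alone, separate peaks would tell us nothing about the mutation, because normal collybistin would give them too. But her tubes contain brain lipid, and the unmutated protein assembles with that very pool. So we can take the result at face value, and she is right. She should quantify the void bands, repeat the runs as usual, and report that the mutation impairs stable assembly under these conditions.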